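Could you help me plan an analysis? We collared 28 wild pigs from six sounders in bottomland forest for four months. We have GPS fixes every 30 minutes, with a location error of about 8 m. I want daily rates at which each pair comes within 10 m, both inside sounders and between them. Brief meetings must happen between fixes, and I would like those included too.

A quick interpolated network could understate contact within sounders. Separately fitted tracks reveal rare meetings, but can shift companions several metres apart, erasing more contacts than they add.

Fit each pig's continuous-time movement model and predict every minute. Count half-hour windows containing any separation within 10 m, then compare daily rates with raw rates for every pair. Even this generous scoring can lose contacts, because the shifts persist. Tally pairs gained, lost, increased and decreased, within and between sounders separately. Keep the new links as estimates, and report both rates wherever sounder-mates decline.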